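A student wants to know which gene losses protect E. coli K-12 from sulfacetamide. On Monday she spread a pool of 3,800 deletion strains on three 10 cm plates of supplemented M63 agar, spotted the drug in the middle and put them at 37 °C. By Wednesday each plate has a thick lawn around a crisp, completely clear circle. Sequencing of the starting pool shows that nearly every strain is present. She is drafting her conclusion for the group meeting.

**Question 1. The usual approach is to score once the lawn is complete, which here would give no hits. What is its flaw?**

The lawn grows where there is little drug, so it says nothing about the pace of growth inside the zone. Sulfonamide-resistant mutants can remain partly inhibited there and need about a week to become visible, although 48 hours generally serves for other drug classes. Crisp edges, good coverage and matching replicates cannot rule this out, and neither can normal growth without drug. Wednesday's result is inconclusive.

**Question 2. How should she run the screen?**

1. Spread about ten million cells per plate. Cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). A band of roughly 200 mm² just inside the zone edge gives (10,000,000 / 3,800) × (200 / 7,850), or about 67.
2. Incubate parent-only plates for the same duration, to reveal colonies caused by spontaneous mutation or fading inhibition.
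3. Photograph at 48 hours, but **score at seven days**. This step matters most.
4. Identify up to about 48 colonies per plate by sequencing, and call a gene only if at least two separate colonies carry its deletion.
5. Mix each candidate 1:500 with the parent, repeat the full seven-day assay and test four colonies from inside the zone. Recovering the mutant three or four times is strong confirmation.

**Question 3. What limits should she state?**

Seven days is a working endpoint from one species and medium, and the minimum wait is unknown. She can check it, as she should for any unfamiliar drug or medium, by following plates for at least a week and seeing when the excess of library colonies over controls levels off. A zone that stays empty means only that no resistance was detected under these conditions. Very small effects, essential genes and deletions that disrupt neighbouring genes can still be missed.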